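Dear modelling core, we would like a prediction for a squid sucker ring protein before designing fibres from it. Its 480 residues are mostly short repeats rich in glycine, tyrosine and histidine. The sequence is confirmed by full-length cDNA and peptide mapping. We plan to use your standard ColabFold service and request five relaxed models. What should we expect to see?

Dear colleagues, repetitive genes are often misassembled, but your two confirmations cover that. What catches my eye is how much of the chain consists of so few residue types. Alignment searches sometimes find almost nothing for such regions, probably because they discount composition-driven matches, and poorly aligned regions tend to emerge as coil.

I therefore suspect that you'll receive five largely extended models, and might wrongly write off the repeats as structureless. I'm extrapolating from silk, so your protein may behave differently.

Please let us plot depth at every residue before you interpret anything. Our default MMseqs2 search can leave repeats nearly empty even when similar sequences are abundant. We'll also run Jackhmmer against UniRef90, small BFD and MGnify, and predict from the merged hits. If coverage rises and coil gives way to a consistent fold, report both searches, and treat that fold as a candidate to compare with diffraction from the native material.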